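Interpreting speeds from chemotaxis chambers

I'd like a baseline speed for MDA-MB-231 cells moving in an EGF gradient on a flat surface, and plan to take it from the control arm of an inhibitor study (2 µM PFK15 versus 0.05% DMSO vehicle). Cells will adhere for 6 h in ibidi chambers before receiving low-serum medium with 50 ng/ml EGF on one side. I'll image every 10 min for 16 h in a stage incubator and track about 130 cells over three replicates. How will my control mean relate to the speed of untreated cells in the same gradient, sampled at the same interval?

The only thing separating your controls from untreated cells is the DMSO, so the question is whether it could change their speed or their sensing of EGF. At 0.05% it is about 7 mM. It crosses membranes quickly, leaving no lasting osmotic difference, and it neither accumulates in cells nor converts appreciably into anything active overnight. Effects on membranes, actin and motility generally need concentrations roughly ten times higher or more. Evaporation from a plugged, humidified chamber won't concentrate it anywhere near that far.

The EGF diffuses across the observation area, with some lost to surfaces and some taken up by cells, but this trace of solvent shouldn't alter either loss. The cells' movement then becomes a series of positions ten minutes apart. Joining them with straight lines leaves out small turns, while centroid jitter adds a little false distance. Finally, cells that divide, collide or leave the field may drop out of the average. These steps affect the absolute speed, but they would affect untreated cells equally, given the same interval and tracking rules.

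Your control mean should therefore be essentially the same as the untreated speed, with any solvent effect likely smaller than the variation between your three runs. You can use it as the baseline. Report it as mean path speed at 10-minute sampling over 16 hours, in low serum with a 50 ng/ml EGF source and 0.05% DMSO.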